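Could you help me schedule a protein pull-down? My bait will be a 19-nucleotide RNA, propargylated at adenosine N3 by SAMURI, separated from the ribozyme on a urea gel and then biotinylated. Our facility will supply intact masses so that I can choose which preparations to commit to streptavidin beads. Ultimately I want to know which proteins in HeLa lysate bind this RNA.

Your pull-down depends on choosing the bait by the right mass. Tell the facility to expect +28 Da in the purified preparations. Short SAMURI products carry the calculated +38 Da when fresh, but come out of gel purification 10 Da lighter and still click. A strict +38 Da specification could fail every usable batch. Water probably opens the alkylated ring, which then sheds a formyl group.

Submit a crude aliquot and unmodified RNA immediately after the one-hour reaction, then submit the purified material for comparison. For anything stored, request +38, +28 and +56 Da, since it is unsettled whether the workup causes the change or just allows time for it.

Next, incubate 10 μM RNA with 500 μM CuBr, 1 mM TBTA and 1 mM biotin azide in water/DMSO/tert-butanol (5:3:1) for 1 hour at 37 °C. Run it against unclicked product, as propargylation itself moves the band. Biotinylate the preparations that shift, remove excess biotin azide, and load them on the beads.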